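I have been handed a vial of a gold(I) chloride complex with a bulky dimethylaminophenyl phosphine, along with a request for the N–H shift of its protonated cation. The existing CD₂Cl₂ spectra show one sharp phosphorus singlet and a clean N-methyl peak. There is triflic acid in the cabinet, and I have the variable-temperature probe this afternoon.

I will add one equivalent of triflic acid to the chilled solution, as usual. That choice would worry me with a phosphine–silver chloride, where the labile metal can leave as solid AgCl and cold HCl is the way to retain it. This vial contains gold, which holds phosphorus far more firmly, so I have no need for extra chloride. A weakly coordinating anion also suits the cation they asked for. I'll compare spectra before and after addition, look for the N-methyl peak moving downfield, and assign the N–H by HSQC.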